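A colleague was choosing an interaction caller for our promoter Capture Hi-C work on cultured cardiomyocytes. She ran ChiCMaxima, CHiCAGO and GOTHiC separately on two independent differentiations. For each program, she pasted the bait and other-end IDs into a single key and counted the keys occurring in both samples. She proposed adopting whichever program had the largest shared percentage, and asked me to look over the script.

The script counts correctly, but its percentage is a poor basis for the choice. It records a disagreement whenever a peak moves by even one fragment, which happens routinely when good libraries sample ligation products sparsely. GOTHiC will probably win, with up to half its calls matching, against nearly a fifth for CHiCAGO and less than a tenth for ChiCMaxima. Yet GOTHiC's calls can be the least likely to overlap active chromatin.

I recommend recording, for every call, the distance to the closest call from the same promoter in the other differentiation. Those distances should set a matching tolerance, with 20 kb as the starting value. She should apply one rule to all three programs and present the exact and tolerant percentages together, with denominators. All should rise, at the price of being unable to attribute a match to one enhancer.

Labs disagree about whether CHiCAGO or ChiCMaxima reproduces better, so our own data must decide. She should also compare each list's H3K27ac and CTCF enrichment over mappable non-bait fragments as an indirect check on quality.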